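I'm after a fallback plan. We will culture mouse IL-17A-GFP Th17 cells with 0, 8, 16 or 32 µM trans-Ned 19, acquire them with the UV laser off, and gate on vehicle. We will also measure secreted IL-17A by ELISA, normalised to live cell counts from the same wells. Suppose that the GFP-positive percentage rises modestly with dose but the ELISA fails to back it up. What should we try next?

Many people would blame lower cell numbers in the treated wells, but your normalisation already allows for that.

I would start from the fact that only one of your assays reads light from cells containing a fluorescent drug. A second emitter in the detection band is indistinguishable from the intended one. Parasitologists run into this with some flavonols, which make red fluorescent parasites look more plentiful than microscope counts show, probably because compound lodged in the host cells shines in the same channel.

Your negative cells could similarly be creeping over the gate, in which case you would be troubleshooting a perfectly good ELISA.

Turning off the UV laser does not reliably keep trans-Ned 19 out of the GFP channel, and the resulting false increase can be both repeatable and dose-dependent. Rerun with GFP-negative cells at all four concentrations, keeping activation, exposure, washes and settings the same. If they cross the vehicle gate enough to match your rise, background could explain it. Then regate each reporter sample at the 99.5th percentile of its same-dose negative control, and see whether any increase remains.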